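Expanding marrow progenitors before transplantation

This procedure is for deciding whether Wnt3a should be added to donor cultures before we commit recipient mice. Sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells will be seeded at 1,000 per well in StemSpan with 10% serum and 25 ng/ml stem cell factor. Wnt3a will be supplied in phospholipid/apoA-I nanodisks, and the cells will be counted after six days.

Testing loaded disks against buffer alone risks overstating Wnt3a's effect, because empty disks themselves raise total and absolute LSK counts in these cultures.

1. Prepare empty disks alongside the loaded ones from the same materials, so that the control represents the carrier actually used.
2. Set up buffer, empty-disk and loaded-disk wells. Matching disk doses and equalizing residual detergent makes good sense, as it keeps the comparison fair.
3. Maintain every group for six days, changing half the medium every 48 hours. A 24-hour β-catenin assay is no substitute, since empty disks give no measurable rise there despite their effect on growth.
4. Record total cells and absolute LSK cells, because percentages can conceal expansion.
5. Compare empty disks with buffer to detect carrier activity, then loaded with empty disks to measure what Wnt3a adds.

LSK is a surface phenotype, so extra LSK cells do not prove that there are extra functional stem cells. Take Wnt3a forward to transplantation if loaded disks consistently outperform empty ones.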